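A cell biologist converting rat fat stromal cells into myelin-forming cells would naturally assume that O4, a standard marker of that lineage, signals success. Yet one reprogramming factor alone induces O4 in flat, incompletely converted cells, inflating the score. Markers can appear in cells that their original users never examined.

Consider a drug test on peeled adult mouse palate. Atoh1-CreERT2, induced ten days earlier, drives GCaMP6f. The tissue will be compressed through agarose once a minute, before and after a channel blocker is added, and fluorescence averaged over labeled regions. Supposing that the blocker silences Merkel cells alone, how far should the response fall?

Here one label, known for its selectivity in skin, defines a cell type elsewhere, where other populations may also carry it. The driver corresponds to O4, and labeled non-Merkel cells to the false converts. Unlike those, they also mimic the function under test. The response may therefore fall very little, and an effective drug be discarded.

In oral epithelium, Atoh1-CreERT2 can put roughly nine tenths of its label outside Merkel cells, although that estimate is thinly supported, and non-Merkel cells respond strongly to compression. Run the test with VGLUT3-Cre instead. Stain whole mounts for GFP and keratin 8, confirm that nearly all labeled cells contain this Merkel marker, and compare individual cell bodies before and after the drug.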